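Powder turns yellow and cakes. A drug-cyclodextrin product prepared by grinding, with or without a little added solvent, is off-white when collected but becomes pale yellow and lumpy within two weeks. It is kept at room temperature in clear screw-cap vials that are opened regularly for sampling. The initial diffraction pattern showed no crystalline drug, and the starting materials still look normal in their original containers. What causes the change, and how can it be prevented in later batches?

The likeliest cause is moisture entering each time the vial is opened. Amorphous ground powders absorb water, which causes caking and speeds chemical degradation. The yellowing probably comes from drug oxidation or photolysis, as the drug has lost the protection of its crystal lattice, which also explains why the starting materials look fine.

Residual grinding solvent is the next suspect, particularly if wet-ground batches change faster. Less likely, metal from steel jars is catalysing oxidation, which switching to zirconia or agate would fix.

To distinguish these, divide a fresh, dried batch among vials kept dry and dark, dry and lit, humid and dark (over saturated sodium chloride), and dry and dark under nitrogen. Include an undried portion, sealed and dark. After two weeks, compare colour, mass and HPLC purity, and repeat the diffraction to check for recrystallisation. Yellowing only in light indicates photolysis, protection by nitrogen indicates oxidation, and change only in the humid or undried sample implicates water or solvent.

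Meanwhile, vacuum-dry new batches at 30 to 40 °C to constant mass, provided the drug isn't volatile, and store single-use portions in tightly sealed amber vials with desiccant. If yellowing persists, grind for less time and store under nitrogen at −20 °C, warming vials before opening. Assay the yellow material before using it for anything.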